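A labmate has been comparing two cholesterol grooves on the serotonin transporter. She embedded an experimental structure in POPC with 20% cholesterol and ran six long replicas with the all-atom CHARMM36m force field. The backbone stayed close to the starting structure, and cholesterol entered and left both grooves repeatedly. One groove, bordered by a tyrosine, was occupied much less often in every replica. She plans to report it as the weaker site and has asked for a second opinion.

The usual approach is to trust occupancies once the backbone is stable and the replicas agree. Its flaw appears in coarse-grained models such as Martini 2.2 with ElNeDyn, where the network preserves the backbone while a bulky side chain may turn artificially into the membrane and alter a groove. In that setting, one checks orientations against an atomistic reference and restrains the offending residues through production.

Her simulations, however, are all-atom and start from an experimental structure. The tyrosine's packing is represented in atomic detail, so the coarse-grained artefact cannot be the explanation. Runs like hers are what a coarse-grained model would be checked against. Pinning the tyrosine would only suppress motion that she has no reason to reject. She should proceed with the standard analysis.

1. Discard the opening part of each run, during which the membrane and the cholesterol distribution were still settling.

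2. Define each groove by its lining residues, and apply the same contact criterion to both.

3. In each replica, calculate occupancy as the number of frames with cholesterol in the groove divided by the number of frames analysed.

4. Take the difference between the grooves within each replica. Report the mean difference with a confidence interval based on the six replicas, since neighbouring frames are not independent.

5. Compare the earlier and later halves of the retained data, and state how many arrivals and departures were sampled. Cholesterol exchanges slowly in atomistic membranes, so readers will want this information.

6. Vary the contact cutoff modestly to confirm that the order of the grooves does not depend on it.

If the difference survives these routine checks, she can report the tyrosine-bordered groove as the weaker site for this conformation, force field and membrane composition. She needs no added restraint and no repeat of the simulations.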